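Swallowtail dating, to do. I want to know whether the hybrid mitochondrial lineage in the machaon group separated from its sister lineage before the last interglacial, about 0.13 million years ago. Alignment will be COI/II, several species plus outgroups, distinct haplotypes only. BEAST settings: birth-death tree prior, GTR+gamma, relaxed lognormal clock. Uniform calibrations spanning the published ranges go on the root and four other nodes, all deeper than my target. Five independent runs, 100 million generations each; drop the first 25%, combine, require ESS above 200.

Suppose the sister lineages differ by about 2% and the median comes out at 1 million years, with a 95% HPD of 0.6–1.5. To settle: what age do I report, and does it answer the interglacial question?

The useful test is how wrong the analysis would have to be. Reaching 0.13 million years requires a nearly eightfold reduction in the median, or a 4.6-fold reduction in the lower bound.

The birth-death prior could influence the date, because it describes speciation while some of these haplotypes come from within species. With only deep calibrations, that mismatch can make shallow nodes too old. However, keeping only distinct haplotypes reduces the crowding at the tips, and the sequences offer a separate check. At the conventional insect mitochondrial rate of roughly 1.5–3.5% pairwise divergence per million years, 2% corresponds to roughly 0.6–1.3 million years, closely matching the posterior. The prior might shift the estimate by tens of percent, but there is no sign that it has created the result.

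Deep calibrations could also underestimate recent rates, through saturation or mildly deleterious variants not yet purged. Yet accumulating 2% in 0.13 million years would require about 15% per million years. Even doubling the estimated rate leaves the median at 0.5 million years and the lower bound at 0.3.

Provided the runs converge together, the age to report is a median of 1.0 million years, with a 95% HPD of 0.6–1.5, conditional on the stated calibrations and models. This answers the question: the mitochondrial lineages separated well before the last interglacial. The date belongs to their common mitochondrial ancestor, so the hybridisation itself could have happened much later.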